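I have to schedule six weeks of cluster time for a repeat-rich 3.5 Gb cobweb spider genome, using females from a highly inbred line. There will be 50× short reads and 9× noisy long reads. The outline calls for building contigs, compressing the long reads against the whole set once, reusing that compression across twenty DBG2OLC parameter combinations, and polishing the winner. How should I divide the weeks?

Heterozygosity is the usual fear with a spider, but such thorough inbreeding should leave little of it.

What bothers me is that all twenty trials inherit one unexamined set of reference points. If some references point to many places at once, every trial starts with the same misleading links. Picking the best trial can't reveal a handicap that they all share.

The references here are the contigs against which each long read is compressed. Overly deep ones are probably collapsed repeats, and shallow ones are often errors. I might spend the allocation tuning and polishing an assembly that is shorter and more broken than it needs to be. Changing contigs afterwards would mean repeating the compression and everything downstream.

Contig selection must therefore come before the sweep. In week one I'll build the contigs, plot depth against length, and keep those over about 300 bp in the single-copy band, initially half to 1.5 times its middle. I should be ready to lose most contigs and around 40% of their bases, because the assembly can still gain in both span and N50.

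With only one species behind that expectation, week two goes to filtered and unfiltered runs at matching settings. Weeks three and four are for cutoffs and parameters, with `LD 0` whenever the contigs change. The last two cover consensus with the chosen contig set, polishing, BUSCO and read mapping.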